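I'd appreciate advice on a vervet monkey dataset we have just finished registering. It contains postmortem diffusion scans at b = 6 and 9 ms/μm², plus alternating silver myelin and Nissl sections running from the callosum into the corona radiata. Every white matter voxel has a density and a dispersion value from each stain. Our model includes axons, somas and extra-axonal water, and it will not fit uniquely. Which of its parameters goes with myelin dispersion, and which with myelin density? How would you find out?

Most people would begin with one regression per stain measure. That may serve for myelin density, but dispersion often rises steeply as density falls, and so gets confidently labelled as extra-axonal water displacing axons. The two signatures differ chiefly in a slight spherical mean shift, which density supplies.

Check the correlations, then make your main analysis a single multiple regression. Predict both shells' l=0 and l=2 summaries from an intercept plus all four centred measures.

For each measure, calculate Δy = βδ, with δ running from percentile 0.1 to 99.9, and bootstrap over voxels for covariance C. Build candidate signatures by perturbing about 20,000 tissue-appropriate parameter draws, swapping fractions in pairs. Learn their derivative mean μ and covariance Σ given the intercept signal. Marginalise N(Δy; aμ, a²Σ + C) over positive and negative effect sizes a, and convert to probabilities.

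Experience with this is limited, so see whether separate fits change the winners, and inspect each predicted pattern and chi-squared distance. Leave poor matches unassigned, however probable they look.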